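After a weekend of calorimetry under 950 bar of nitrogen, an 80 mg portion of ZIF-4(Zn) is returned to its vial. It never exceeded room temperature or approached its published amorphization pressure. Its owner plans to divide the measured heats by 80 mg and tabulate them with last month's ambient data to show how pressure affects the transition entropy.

**Do last month's data still describe this powder?**

They probably do not. Nitrogen entering the pores can lastingly move the transition tens of kelvin within hours and inactivate much of the sample, partly by forming a dense polymorph.

**What must be measured before tabulating?**

Rescan the recovered powder broadly at ambient pressure, and quantify its phases by diffraction above and below the transition. Use this new reference.

**Is dividing by 80 mg enough?**

That gives only ΔS(total). Also report ΔS(total)/f, where f = 1 − w(dense) − w(untransformed), counting each against total mass.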